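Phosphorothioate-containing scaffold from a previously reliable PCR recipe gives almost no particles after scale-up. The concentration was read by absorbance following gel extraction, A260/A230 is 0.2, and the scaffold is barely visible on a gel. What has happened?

Most likely you have far less scaffold than the absorbance suggests. An A260/A230 of 0.2 after gel extraction is typical of guanidinium thiocyanate carryover, which can inflate A260 in a dilute sample. The folds were therefore probably short of scaffold, and may have contained chaotrope too. Phosphorothioates do not explain that ratio.

To find where the DNA went, run equivalent fractions of crude PCR, eluate and any saved flow-through beside a known amount of an old scaffold batch. Stain with SYBR Gold, since single-stranded DNA stains weakly with ethidium.

1. A strong crude band and weak eluate mean extraction losses, which is my best bet. Larger gel slices overload columns, and silica often recovers single-stranded DNA poorly. Trim closely, stay within the kit's gel limit, dissolve completely and add isopropanol if the protocol allows. Wash twice, letting the buffer stand for five minutes, spin dry, and elute twice with buffer at 50 to 60 °C.
2. A weak crude band means the PCR failed to scale. Larger volumes heat and cool more slowly, so split the master mix into the original 50 µL reactions. Recheck the primer ratio, magnesium and thio fraction, with a standard dNTP reaction alongside.
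3. A smear appearing only after extraction suggests damage. Cut under blue light, use fresh buffers and keep heating brief.

To rescue the present batch, pool it and precipitate with 0.1 volume of 3 M sodium acetate, 2.5 volumes of ethanol and glycogen. Wash twice with 70% ethanol and resuspend in a small volume. Quantify by a single-stranded DNA fluorescence assay or against your gel standard, because cleanup will remove the salt but may leave very little DNA.

Then try one small fold at 10 to 20 nM scaffold with your usual staple excess, beside the old batch if you have any. If column recovery stays poor, switch to electroelution or freeze-and-squeeze extraction followed by precipitation, which avoids guanidinium altogether.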